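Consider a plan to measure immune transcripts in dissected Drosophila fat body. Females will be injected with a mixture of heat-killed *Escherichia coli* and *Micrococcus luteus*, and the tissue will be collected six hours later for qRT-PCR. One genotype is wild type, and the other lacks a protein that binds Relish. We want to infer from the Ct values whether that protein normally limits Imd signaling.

Start with what the instrument reports. If product doubles each cycle, a transcript's abundance relative to a reference gene is proportional to 2^(−ΔCt), where ΔCt is the target Ct minus the reference Ct. Dividing mutant by wild type gives

R = 2^−[ΔCt(challenged mutant) − ΔCt(challenged wild type)].

R describes one transcript, so it reports a lost repressor only if that transcript responds to the loss. Two requirements follow.

First, the transcript must rise beyond its normal induced level. Strong induction does not guarantee this. In females six hours after strong *Providencia rettgeri* or *Listeria* infection, losing Pirk or Pickle leaves R near one for Diptericins, perhaps because they have no room to rise, but lifts it above one for *Attacin D* (*AttD*).

Second, the repressor must act on whatever drives the transcript. Pickle represses only transcription driven by Relish alone, so Toll input hides its loss. This matters most here, because in flies given this heat-killed mixture, even *AttD* depends on both pathways and misses Pickle loss. A protein that binds Relish could be missed in the same way.

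These requirements give the procedure.

1. Challenge wild type and *Relish* and *spätzle* mutants with the mixture. Measure *AttD*, *DiptA*, *DiptB* and other candidate transcripts in fat body, and prefer those whose induction needs only *Relish*.

2. Collect challenged and unchallenged tissue from wild type, the test mutant and a *pirk* mutant, then calculate R for each transcript across independent replicates.

3. Check which transcripts give R above one in the *pirk* mutant, since results differ between labs. This does not replace the first step, because a Toll-dependent transcript can reveal Pirk loss yet miss Pickle loss.

4. If a transcript passes both tests, score the mutant with it and confirm any increase by rescue. If none passes, switch to about 10,000 CFU of *P. rettgeri*, repeat the control at six hours, and use *AttD* as the primary readout.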